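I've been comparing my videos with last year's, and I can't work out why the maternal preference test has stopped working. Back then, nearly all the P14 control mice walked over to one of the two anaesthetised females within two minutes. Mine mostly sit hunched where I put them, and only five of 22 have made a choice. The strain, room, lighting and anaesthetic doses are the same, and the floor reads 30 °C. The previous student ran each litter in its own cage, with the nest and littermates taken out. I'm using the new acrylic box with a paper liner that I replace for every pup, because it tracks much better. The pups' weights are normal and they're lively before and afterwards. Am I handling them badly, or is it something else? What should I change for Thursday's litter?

My best bet is the loss of home bedding in the new box, and I doubt it's your handling. Last year's pups were surrounded by home odour, while yours land on a bare, unfamiliar surface with that odour removed for every trial. At P14 that can make a healthy pup hunch and stay put even with its mother nearby, which fits their being lively before and afterwards.

For Thursday, split the litter between the old method, in its own cage with nest and littermates removed, and the box with a thin layer of home-scented bedding. Mix 30 cc of the litter's own soiled bedding with 100 cc of clean corncob for a floor the size of a standard mouse cage. That ratio is a starting point, so add more soiled bedding if they still freeze. Alternate conditions and test each pup once, with the same distances and two-minute limit. Spread the mixture evenly, including under the start, and leave out nest material so that there's no competing target. Between pups, clean and dry the box and lay a fresh portion of the same mixture. Home bedding smells of the dam, as it did last year, so redistribute it between pups in the home cage too, and counterbalance the females' sides. Ask now for that cage not to be changed, reserve enough bedding for every trial, and check your tracking on bedding beforehand. If it struggles, try a liner that has spent a night or two in the home cage, or bedding under fine mesh.

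If both conditions work, keep the box with bedding and confirm it on another litter. If only the cage works, look at the box itself. Paper may slide underfoot, clear walls may leave pups feeling exposed, and cleaner smell may linger, so secure the floor, cover the outside walls and air it well. If that fails, use the home cage and score by hand, which is quick for choice and latency.

If neither works, check that the females are staying warm and that pups aren't cooling while they wait. Only then would I look at handling, moving them in a cupped hand and comparing your placement with the old videos.

Keep the first 22 separate as a different protocol, with the 17 non-choosers recorded as making no choice, since they tell you nothing about preference.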